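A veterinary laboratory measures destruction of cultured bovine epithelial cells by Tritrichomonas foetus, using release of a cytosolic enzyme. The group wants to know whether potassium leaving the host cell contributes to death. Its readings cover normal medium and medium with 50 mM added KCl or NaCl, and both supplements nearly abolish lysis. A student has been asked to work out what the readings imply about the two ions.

Both supplements leave almost no killing, so the comparison was made where the response barely depends on potency.

To see this, let killing fall from 100% toward a plateau B as added cation c rises:

killing = B + (100 − B)/(1 + (c/IC50)^h).

Here IC50 is the midpoint and h is the slope. The usual control assumes that sodium's IC50 is effectively infinite. If sodium protects too, killing approaches B for either salt once c is well above its midpoint. With B = 0 and h = 2, doses of three and nine times the IC50 leave 10% and about 1%. A threefold potency difference has shrunk to a gap that noise can obscure. The information lies around the midpoints, which dictates the procedure.

1. Record basal potassium. Prepare KCl, NaCl and choline chloride in twofold steps from about 1.5 to 50 mM added, with a no-addition reference.
2. Prepare potassium sulfate at half those molarities, since a potassium effect should survive changing the anion.
3. Add salts immediately before parasites and measure early, at about an hour if lysis is detectable.
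4. Subtract parasite-free release at each salt dose, discard injurious doses, and define no-addition killing as 100%.
5. Fit the equation, reporting plateaus and confidence intervals.
6. Calculate IC50(control)/IC50(KCl). Values reliably above one for both controls, together with similar potency of the potassium salts, support selectivity.
7. For follow-up at one dose, take the square root of the product of the IC50s for KCl and the strongest control. Similarly shaped curves separate most there.

Nothing in the equation identifies which organism responds. Silence host channels, or pretreat host cells with blockers and wash, and confirm that potassium loss precedes lysis. Evidence for such shifts comes from one other parasite on immortalized cells, so this titration must establish whether one exists here.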